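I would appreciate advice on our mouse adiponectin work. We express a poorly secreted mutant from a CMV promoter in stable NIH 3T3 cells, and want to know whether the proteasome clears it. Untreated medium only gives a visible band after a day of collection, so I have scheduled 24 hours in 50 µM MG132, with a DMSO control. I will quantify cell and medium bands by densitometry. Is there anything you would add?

Shorten the treatment, lower the dose, and measure adiponectin mRNA alongside every blot. Your planned exposure can reduce a transcript despite its constitutive promoter, leaving severalfold less protein in cells and medium even when degradation is blocked.

Try 1–10 µM for 2–8 hours, each with matched DMSO, and keep the gentlest condition that increases polyubiquitin without reducing viability or transgene mRNA. Solve the detection problem by concentrating or immunoprecipitating the medium.

For RT-qPCR, remove construct DNA with DNase, include controls lacking reverse transcriptase, and verify that your references hold steady at equal RNA input. Compare 2^(−ΔΔCt) with the protein fold change, counting the insoluble pellet as well as lysate and medium. When RNA and protein decline together, you can neither confirm nor reject proteasomal clearance. Use a short chase instead, looking for slower loss with both MG132 and epoxomicin in viable cells.

Support for this reversal is narrow, and CMV output rises with MG132 in some cells. An unrelated reporter in your vector will help show whether any change extends beyond adiponectin.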